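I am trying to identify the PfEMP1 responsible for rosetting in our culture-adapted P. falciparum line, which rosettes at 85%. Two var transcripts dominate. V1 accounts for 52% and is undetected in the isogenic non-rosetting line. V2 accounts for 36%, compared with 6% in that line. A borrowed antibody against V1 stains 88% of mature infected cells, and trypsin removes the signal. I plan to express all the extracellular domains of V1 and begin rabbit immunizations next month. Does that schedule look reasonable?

Naming V1 now could label a passenger as the adhesin and waste your immunization campaign. If cells display both variants, V1 would show exactly this exclusivity and staining even if V2 did all the binding. V2 rose sixfold, so its presence in the control line should not eliminate it.

Postpone V1's downstream domains. Make NTS-DBLα and, separately, the adjacent CIDR from both variants. Test each on uninfected erythrocytes by flow cytometry, starting at 100 µg/ml for an hour on ice, with known rosetting and non-rosetting NTS-DBLα controls.

Immunize with both variants' domains at once. Compare the NTS-DBLα IgGs for rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside irrelevant-variant IgG.

Stain both lines with every antibody. Stained fractions p and q imply an overlap of at least p + q − 1. Co-display has been described in very few lines, so distinguish it from cross-reactivity using the CIDR antibodies, cross-adsorption and two-color staining.

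Assign the variant whose staining, binding and disruption agree. Failed disruption alone is inconclusive, whereas failure in both functional assays points to a passenger.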